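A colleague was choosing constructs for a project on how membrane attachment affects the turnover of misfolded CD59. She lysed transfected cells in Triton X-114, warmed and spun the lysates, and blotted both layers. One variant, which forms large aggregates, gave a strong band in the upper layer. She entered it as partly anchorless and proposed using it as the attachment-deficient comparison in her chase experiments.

That assignment needs checking before the chase depends on it. An aggregated protein can stay aqueous with its GPI anchor intact, probably because the lipid is buried. She could end up attributing an effect of aggregation to lost attachment.

She should start again from unseparated lysate, adding an equal volume of 6 M guanidine hydrochloride for 45 minutes at room temperature. Treating only the detergent layer would miss the very material in question.

Next she should dilute about sixfold with Triton X-114 buffer, separate at 37°C, and remove the upper layer thoroughly. Bringing the remaining 50 µL to 600 µL with 0.1% Triton X-114 in PBS lowers guanidine from about 0.5 M, where phosphatidylinositol-specific phospholipase C can fail, to about 0.04 M. Only then should she incubate with and without that enzyme, separate, and blot.

If the variant now enters detergent and leaves upon digestion, it is a poor choice for her comparison. This qualitative approach rests on limited work with prion mutants, so she should confirm digestion by reprobing for an endogenous anchored protein.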